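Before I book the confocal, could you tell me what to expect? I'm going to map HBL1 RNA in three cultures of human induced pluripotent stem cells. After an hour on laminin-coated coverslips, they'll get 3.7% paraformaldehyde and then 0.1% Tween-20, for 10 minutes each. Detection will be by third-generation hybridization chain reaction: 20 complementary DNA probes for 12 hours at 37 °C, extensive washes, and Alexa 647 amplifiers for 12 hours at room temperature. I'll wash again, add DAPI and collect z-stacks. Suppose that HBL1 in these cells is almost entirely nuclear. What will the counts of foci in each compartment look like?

The step I'd examine first is permeabilization, because ten minutes of Tween-20 is mild, and poor nuclear access would selectively hide HBL1. However, fixation is brief, the probes and hairpins are small enough to cross nuclear pores, and standard HCR buffers supply many more hours of detergent, with formamide during hybridization. To reverse an illustrative 95:5 distribution, nuclear detection would have to be about twentyfold worse than cytoplasmic detection. Some undercounting is plausible, but that much seems unlikely.

I also wonder about off-target binding and sticky amplifiers. Third-generation HCR needs two adjacent probes to assemble an initiator, so a stray probe rarely triggers amplification. Stuck hairpins are generally dim, and should matter only if HBL1 is very scarce.

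Finally, an hour on laminin leaves these cells rounded, with a thin cytoplasmic rim. That makes boundary spots ambiguous, but z-stacks should resolve most of them.

I expect most foci to lie within the DAPI volume in all three cultures, with few in the cytoplasm. Clustered transcripts may merge, so counts could somewhat understate nuclear enrichment. I'd book the confocal and score in three dimensions, with a no-probe coverslip for background and a nuclear RNA such as MALAT1 to confirm access.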